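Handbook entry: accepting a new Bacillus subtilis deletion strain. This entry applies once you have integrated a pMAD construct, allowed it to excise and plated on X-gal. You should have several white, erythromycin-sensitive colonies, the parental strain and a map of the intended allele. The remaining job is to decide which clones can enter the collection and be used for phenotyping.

1. Colony-purify several independent candidates and label their stocks provisional, since some may fail.
2. Amplify with primers outside the homology arms to confirm the deletion at the native locus.
3. Confirm plasmid loss by backbone PCR, because color and sensitivity report only on markers.
4. Run the deciding PCR with both primers wholly inside the deleted sequence. Clones can acquire a copy elsewhere during construction, even from a single-copy parent. Steps 2 and 3 can miss that copy, and if expressed it could mask the phenotype. Avoid the arms, retained coding ends and regions shared with paralogs, which survive in true knockouts.
5. Include parental DNA, a no-template control and an unrelated locus amplified from each candidate, so that a blank lane means something.
6. Accept clones with no internal product and correct controls. Restreak positives and retest fresh DNA, since mixed cultures and contamination also give bands. Discard persistent positives.

Evidence for displaced copies is brief and gives no frequency, but step 4 cheaply checks your own clones for the amplified segment.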